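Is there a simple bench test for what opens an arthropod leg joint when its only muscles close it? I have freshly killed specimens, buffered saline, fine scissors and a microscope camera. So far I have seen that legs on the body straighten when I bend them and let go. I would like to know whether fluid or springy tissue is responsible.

Most people would pull off a leg, watch it rebound and decide on springy tissue. Unfortunately, a leg can take its hydraulics with it. Where the basal segment, or coxa, narrows strongly, hemolymph may stay inside, and your own push supplies the pressure for the rebound.

Instead, film the same bend through this sequence:

1. Test on the body, with and without raised trunk pressure.
2. Test the detached leg several times, coxa included. Fading speed may signal a leak.
3. Snip away the coxa. Sudden slowing, perhaps tenfold or more, suggests that trapped fluid was responsible.
4. Cut halfway along both segments flanking one joint and leave them open. A brisk return here favors elasticity.
5. If it returns, divide the ventral membrane without harming the dorsal hinge. Failure to reopen implicates the membrane.

Steps 3 and 4 tell you the most, and each species needs its own series. The approach is qualitative and only lightly tested. To exclude cutting damage as the cause, measure torque at several angles and set pressures.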